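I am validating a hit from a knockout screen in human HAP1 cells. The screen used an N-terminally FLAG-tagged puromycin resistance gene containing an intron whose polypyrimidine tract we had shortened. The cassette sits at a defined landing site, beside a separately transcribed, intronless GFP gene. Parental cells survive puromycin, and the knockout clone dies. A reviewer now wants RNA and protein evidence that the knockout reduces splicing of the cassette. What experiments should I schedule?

Schedule a calibration of intron strength first. Your cassette was useful in the screen because it put the knockout below the survival threshold, but the parent may be only just above it. That much enzyme can be invisible on a blot. Simply harvesting the screening lines could give two similar RNA lanes and no full-length FLAG band.

1. Make about four cassettes, restoring the polypyrimidine tract in stages from the screening version to an efficiently spliced one. Avoid creating another acceptor. Tract length is only a rough guide to output, so test each version.
2. Integrate each at the same landing site in both backgrounds.
3. Run puromycin survival, flanking-primer RT–PCR and FLAG blots on every line. Harvest RNA and protein from drug-free cultures so that you are not comparing healthy cells with dying ones.
4. Assign a cassette to each readout. The weak one remains your survival assay. For the reviewer's gel and blot, take an intermediate one with an easily measured parental product and an obvious reduction in the knockout. Do not reject it because both lines survive puromycin. This choice matters most.
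5. Load the efficient version alongside to establish that you can detect the product. A short FLAG-tagged protein from intron-retaining RNA can confirm expression, although RNA decay or protein instability may remove it.
6. Quantify spliced RNA with an exon-junction primer, particularly for the screening cassette. Confirm that it amplifies an intronless plasmid and discriminates against the intron-containing one. If both assays amplify at nearly 100% efficiency, calculate abundance as 2^(Ct of GFP − Ct of spliced product).
7. Put the full series in one figure, linking survival to the molecular measurements.

Should both backgrounds lack product despite working controls, step up in cassette strength before doubting the hit. Should the screening cassette already produce strong parental bands, you can use it for everything.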